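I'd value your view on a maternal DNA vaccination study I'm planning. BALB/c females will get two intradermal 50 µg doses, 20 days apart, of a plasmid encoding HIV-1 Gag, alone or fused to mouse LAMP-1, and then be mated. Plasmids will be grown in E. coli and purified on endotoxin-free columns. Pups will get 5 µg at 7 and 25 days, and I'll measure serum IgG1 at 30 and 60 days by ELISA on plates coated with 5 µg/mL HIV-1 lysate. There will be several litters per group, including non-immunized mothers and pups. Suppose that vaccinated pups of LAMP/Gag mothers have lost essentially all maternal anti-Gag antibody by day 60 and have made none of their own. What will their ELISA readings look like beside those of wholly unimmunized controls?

They should look essentially the same as the unimmunized controls, with day-60 IgG1 readings at assay background. With maternal anti-Gag gone and none made by the pups, there is nothing specific left to bind the plate.

Since the coating is a lysate, I do wonder whether antibodies to some other part of the vaccine could give a signal. They would have to be induced in reasonable amounts and also find a target in the well. Mouse LAMP-1 is a self protein, so the mice should be largely tolerant, and any human LAMP-1 carried over from the virus-producing cells would be a minor, only partly matching component. The backbone supplies no other HIV antigen, plasmid DNA is a poor antibody immunogen, and your purification leaves little bacterial material, which a viral lysate should not contain anyway. Any maternal antibodies of those kinds would also have decayed alongside the anti-Gag.

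So I'd expect low, overlapping optical densities in the two groups, with ordinary scatter between litters and no measurable specific titer.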